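A physiologist would expect a chamber that safely warms one mouse strain to suit another that is cooler at rest. Yet the cooler strain can overheat, possibly through its hyperactivity. The setting was specific to the first animals.

Likewise, a gene delivery vector may enter ordinary cells readily but hardly enter those lacking its better receptor. The dose on the tube then greatly overpredicts delivery. Both numbers depend on the recipient used to set them.

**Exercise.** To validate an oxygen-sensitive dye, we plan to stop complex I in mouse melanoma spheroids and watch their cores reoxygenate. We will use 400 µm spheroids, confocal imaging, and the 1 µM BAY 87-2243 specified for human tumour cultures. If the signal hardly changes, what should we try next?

**Solution.** The recipient has changed while the setting has not, so the intended effect cannot be assumed. As with the vector, the likely error is too little effect. Cells that continue consuming oxygen would keep the core hypoxic, and we might discard an accurate dye.

Revisit the inhibitor first, since its fully blocking dose can be twentyfold higher in mouse melanoma than in human lines. Titrate through at least 20 µM to find the minimum that eliminates maximal, FCCP-driven respiration, and confirm this in spheroids. Let complex I knockouts decide whether that dose is specific: with pyruvate and uridine, their growth over 72 hours should be unaffected. Then retest the dye at that dose.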